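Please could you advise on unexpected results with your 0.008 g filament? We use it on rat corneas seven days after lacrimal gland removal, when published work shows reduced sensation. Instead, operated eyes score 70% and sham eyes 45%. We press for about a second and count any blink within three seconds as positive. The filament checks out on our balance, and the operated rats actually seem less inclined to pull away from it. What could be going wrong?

The likeliest problem is that your three-second window pools blinks during pressure with blinks on release. A week after removal of both lacrimal glands, eyes can blink less during pressure yet often blink as the filament lifts, so a reduced response looks like hypersensitivity. Gland removal also increases spontaneous blinking. Your balance check makes a filament fault unlikely.

The quickest test is to film about ten real touches and ten near misses per eye, in random order and at least 30 seconds apart. Score them blind at 120 frames per second or more. Keep the one-second press, and use blinks starting during contact as your sensitivity score. Report release-only blinks (try a half-second window) and the combined score alongside it.

- If operated eyes fall below sham during pressure but blink on release, pooling explains your result. The cause of release blinks is unknown, so don't label them pain or artifact. Press and lift perpendicularly to avoid dragging, and check with fluorescein afterward.
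- If operated eyes also score highly on near misses, background blinking or visual cues are contributing. Approach from the side, avoiding whiskers and lashes.
- If blinks during pressure remain more frequent, you may have real hypersensitivity, though that is more likely several weeks after surgery. Score withdrawal separately, and check that the published work removed the same glands.

Should the result remain unclear, measure thresholds with several forces or a Cochet-Bonnet esthesiometer, ideally before and after surgery. Topical proparacaine makes a useful final control, since it should abolish true corneal touch responses.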